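What happens when a usual feature is made part of a definition? Inhibitory synapses usually contain the protein gephyrin, so microscopists often count only contacts that stain for it. For cortical parvalbumin neurons, this drops real synapses, disproportionately small ones and those on cell bodies. The errors gather in one class, and inspecting the accepted cases more closely never reveals them.

Worked case

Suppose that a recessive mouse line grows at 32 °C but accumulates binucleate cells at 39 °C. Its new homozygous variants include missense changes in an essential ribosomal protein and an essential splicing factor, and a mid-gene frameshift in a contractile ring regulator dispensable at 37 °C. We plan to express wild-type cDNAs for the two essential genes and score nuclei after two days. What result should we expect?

One candidate has been excluded, untested, for lacking the customary marks. A missense change in an essential gene serves as the gephyrin stain, and the frameshift is the unstained contact. Yet binucleate cells point to failed cytokinesis, which fits the excluded gene best. Both cDNAs may well fail, inviting the false conclusion that the exome holds no answer.

A null allele need not cause trouble at every temperature, because heat can make an otherwise unnecessary protein necessary. Neither truncation nor dispensability at 37 °C is therefore evidence against a gene. Confirm the failing stage by staining DNA, tubulin and actin after a day at each temperature, and test the ring regulator first, keeping the other two in the panel. If it is responsible, wild-type cDNA should rescue and frameshifted cDNA should not. Then check for the protein at 32 °C, and test whether a parental knockout, recovered at 32 °C, fails at 39 °C.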